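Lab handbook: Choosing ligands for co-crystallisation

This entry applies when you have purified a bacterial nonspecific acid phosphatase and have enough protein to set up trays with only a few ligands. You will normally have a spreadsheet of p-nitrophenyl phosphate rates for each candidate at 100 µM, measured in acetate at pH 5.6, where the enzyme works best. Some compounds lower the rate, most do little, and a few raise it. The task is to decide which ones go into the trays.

Retest every candidate at both pH 5.6 and pH 8 before shortlisting, because a ligand can stimulate at the acidic optimum yet inhibit in mild alkali.

1. Use phosphate-free buffers, since phosphate itself inhibits. Incubate longer where activity is low.
2. Quench with NaOH before reading at 405 nm, because nitrophenol colour depends on pH.
3. Divide blank-corrected rates by the vehicle rate at the same pH. Never average across pH, as opposite effects cancel.
4. Shortlist reproducible inhibitors at either pH, and favour that pH in trays.

Evidence for reversal is thin, and inhibition does not guarantee crystals.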